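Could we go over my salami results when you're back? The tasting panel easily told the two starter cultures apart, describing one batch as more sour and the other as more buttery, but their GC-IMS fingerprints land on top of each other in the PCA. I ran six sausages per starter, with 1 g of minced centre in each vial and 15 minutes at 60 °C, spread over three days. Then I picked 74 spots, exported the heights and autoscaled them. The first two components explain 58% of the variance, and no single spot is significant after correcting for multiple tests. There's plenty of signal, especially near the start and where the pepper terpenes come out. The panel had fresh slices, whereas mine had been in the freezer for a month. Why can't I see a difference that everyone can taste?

Most likely, your method misses the sourness and masks the butteriness. Sourness comes mainly from lactic acid, which isn't volatile enough for headspace analysis, and even acetic acid can go undetected. Buttery notes usually come from diacetyl and acetoin, which elute fairly early, where your strong signal suggests overload. Once ethanol and other abundant volatiles use up the reactant ions, different concentrations give similar heights.

The PCA could also be hiding a difference. Autoscaling gives all 74 spots equal weight, so pepper and day effects can swamp two or three relevant ones, and six sausages per group gives little power after correction. Freezing may have contributed, but is my last suspect.

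I'd work through it in this order:

- Check the reactant ion peak in your existing runs. If it nearly vanishes in the early region, those heights are unreliable.
- Colour the PCA by day, inspect the loadings and look at components three to five. Grouping by day suggests drift, while dominant terpenes suggest uneven pepper.
- Measure pH in a slurry of each sausage, and lactate and acetate if you can. A gap of 0.2 to 0.3 pH units could explain the sourness.
- Locate diacetyl, acetoin and acetic acid with separate standards, including their dimers, which often keep growing after the monomers plateau. Test just these three, with day as a block.
- On a 5%-phenyl column, run ethyl acetate too. It and diacetyl overlap acetic acid on some setups but not others, so sour and buttery could feed the same spot. If your standards overlap, use a polar column or, for diacetyl, try a drift tube near 120 °C if yours allows.
- Run 0.1, 0.25 and 1 g from each batch at 40 and 60 °C, picking out peppercorns before mincing. Choose conditions that leave a clear reactant ion peak and where a diacetyl spike raises the signal. Spike acetic acid separately at matched pH to see whether you detect it at all.

Then rerun all twelve in duplicate, randomised with both starters on each day, alongside a pooled control. Have a few panellists smell thawed pieces blind too. If the buttery difference has gone, you need fresh material. If it remains and GC-IMS still misses it, try SPME GC-MS.

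If each starter was used in only one batch, you'll also need independent batches, ideally three each, before attributing the difference to the culture.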